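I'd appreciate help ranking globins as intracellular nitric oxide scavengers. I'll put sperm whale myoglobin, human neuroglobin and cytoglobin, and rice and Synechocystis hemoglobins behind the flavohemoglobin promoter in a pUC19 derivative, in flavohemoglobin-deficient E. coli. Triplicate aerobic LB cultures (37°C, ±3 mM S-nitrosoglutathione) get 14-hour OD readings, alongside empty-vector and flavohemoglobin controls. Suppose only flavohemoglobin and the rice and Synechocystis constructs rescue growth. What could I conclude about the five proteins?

You could conclude that the rice and Synechocystis constructs protect E. coli against GSNO under these conditions, consistent with NO scavenging. You couldn't conclude that myoglobin, neuroglobin and cytoglobin are intrinsically poorer scavengers, or rank the five proteins.

A shared promoter and vector don't ensure equal amounts of working protein. Globins differ in translation, folding, stability and heme loading, so a construct may fail simply because it yields little holoprotein.

Scavenging also requires recycling. An oxygenated globin converts NO to nitrate and is left ferric, unable to repeat the reaction until it is reduced. Roughly micromolar protein facing millimolar GSNO must turn over many times. Flavohemoglobin carries its own reductase domain, whereas your five globins depend on whatever reductants E. coli offers. Oxymyoglobin, for example, reacts very rapidly with NO, so its failure would point to poor supply or slow re-reduction. The mammalian proteins might perform well with their native partners, such as cytochrome b5 and its reductase.

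Measure heme-loaded globin in each strain under the assay conditions, for example by CO difference spectra against the empty-vector control. Then measure NO consumption by the cells with an electrode, using repeated NO additions, and normalise it to holoprotein. That would rank sustained scavenging in E. coli. Comparing the purified proteins with an effective reducing system would show whether the differences lie in the globins' NO chemistry or in their recycling.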